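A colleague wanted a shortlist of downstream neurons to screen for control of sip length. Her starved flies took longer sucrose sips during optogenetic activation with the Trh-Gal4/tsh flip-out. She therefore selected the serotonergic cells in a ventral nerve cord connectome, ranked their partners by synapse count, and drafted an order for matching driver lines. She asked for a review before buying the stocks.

Hold the order, because the shortlist may start from the wrong cells. This flip-out can also label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons. Judging only by position, the SEL cells may be sugar-responsive, and a screen confined to the cord could miss their targets. Co-stain the tagged effector and serotonin in several flies of the behavioral genotype, checking both clusters. Keep cord, SEL and PLP cells as joint candidates. Restrict the screen to cord partners only if sips still lengthen with brain expression demonstrably absent.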